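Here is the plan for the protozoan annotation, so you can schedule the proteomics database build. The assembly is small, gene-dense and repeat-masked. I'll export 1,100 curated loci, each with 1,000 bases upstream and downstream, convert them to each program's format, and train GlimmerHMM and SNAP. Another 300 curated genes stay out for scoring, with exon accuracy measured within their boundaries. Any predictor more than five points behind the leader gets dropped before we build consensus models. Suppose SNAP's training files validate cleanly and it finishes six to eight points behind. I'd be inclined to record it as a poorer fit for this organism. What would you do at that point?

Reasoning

A deficit of six to eight points across 300 genes could well be real, and 1,100 loci should be adequate for training. Clean validation makes broken coordinates or reading frames unlikely. However, validation checks the annotated genes, and does not establish that the sequence around them is noncoding.

In a small, gene-dense genome, 1,000 bases on either side will often include parts of neighbouring genes. If each exported record annotates only its central gene, those neighbours enter SNAP's training as intergenic sequence. Its background model then learns partly from coding DNA, weakening the contrast it uses to recognize exons. Repeat masking will not remove ordinary neighbouring genes.

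Scoring within the test genes' boundaries prevents correct predictions of neighbours from being counted as false positives, but it cannot repair a contaminated model, which may miss or truncate exons inside those boundaries. Nor does giving both programs the same loci guarantee fairness, because they estimate and use their noncoding models differently and need not suffer equally.

Coding sequence in the flanks is very likely. That it explains the whole gap is plausible but less certain, which is enough to make recording a poorer fit premature.

At that point, keep SNAP provisionally and export the same training loci again, cutting each flank short of the nearest neighbouring gene, as judged from curated models, homology or long open reading frames. Retrain both programs, score the same 300 genes and apply the five point rule to that result. If SNAP still trails by more than five points, drop it. Schedule the proteomics database build after this one rerun.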